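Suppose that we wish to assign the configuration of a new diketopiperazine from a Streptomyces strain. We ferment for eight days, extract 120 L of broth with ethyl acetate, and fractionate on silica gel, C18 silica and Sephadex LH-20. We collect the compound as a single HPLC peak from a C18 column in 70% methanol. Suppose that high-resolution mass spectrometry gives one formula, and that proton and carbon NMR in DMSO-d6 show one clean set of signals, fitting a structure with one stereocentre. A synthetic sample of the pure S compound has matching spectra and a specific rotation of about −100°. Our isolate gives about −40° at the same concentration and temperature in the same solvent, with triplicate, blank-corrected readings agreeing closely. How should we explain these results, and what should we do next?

Let's start with what each measurement can see. Mass spectrometry, ordinary NMR and a C18 column treat enantiomers identically. With one stereocentre, a single peak and clean spectra therefore fit any mixture of S and R. Only the rotation distinguishes them, and ours is 40% of the reference value.

Could we have weighed something besides the compound? Water, salts or column silica could escape notice, but they would have to make up 60% of the mass, or 1.2 mg of a 2 mg sample. After HPLC and drying, we might roughly expect a few percent to 20%, leaving a rotation of −80° or beyond. An unseen dextrorotatory impurity at 5% would need a rotation of about +1,100°, which is unlikely. Reading error is also too small: at 2 mg/mL in a 1 dm cell we are comparing −0.08° with −0.20°, against noise of a few thousandths of a degree.

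If both enantiomers are present, 70% S contributes −70° and 30% R contributes +30°, giving our −40°. Could we have made that R ourselves? Diketopiperazines can racemise at a ring alpha carbon, especially in base. Falling from 100% to 40% enantiomeric excess takes about 1.3 half-lives, so a half-life near six days would suffice over the whole fermentation. Warm, possibly alkaline broth is a better candidate than hours on neutral columns, although the organism could also make both forms.

Our isolate is most likely a roughly 70:30 S:R mixture, about 40% enantiomeric excess, and we should not report it as pure S. Next we run chiral HPLC against synthetic S and a racemic or R standard, expecting two peaks near that ratio with opposite rotations or circular dichroism. A single S peak would send us to quantitative NMR to check the mass. Before calling the mixture natural, we should carry pure S through cell-free spent broth and the isolation to see whether it racemises.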